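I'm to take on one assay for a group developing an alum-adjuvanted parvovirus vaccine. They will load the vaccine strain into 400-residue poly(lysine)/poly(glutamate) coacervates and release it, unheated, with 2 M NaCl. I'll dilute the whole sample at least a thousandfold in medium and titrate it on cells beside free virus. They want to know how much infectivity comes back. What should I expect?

The salt won't hurt the cells, since dilution leaves at most 2 mM extra. I pause longer over the polymers still in the sample, because residual carrier can obstruct one activity of a particle while leaving another intact. In mice given alum, this kind of recovered virus raises less IgG than free virus, possibly through covered epitopes or competition for the adjuvant.

That would mislead me if I used infectivity to predict an antibody response. But infectivity is itself the quantity requested, and unheated material released with 2 M NaCl does recover it. My assay involves neither immunization nor adsorption to alum.

So I expect a titer close to that of the free virus. I'll run the usual dilution series, correct for the volumes added, and report infectious recovery as a fraction of input.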